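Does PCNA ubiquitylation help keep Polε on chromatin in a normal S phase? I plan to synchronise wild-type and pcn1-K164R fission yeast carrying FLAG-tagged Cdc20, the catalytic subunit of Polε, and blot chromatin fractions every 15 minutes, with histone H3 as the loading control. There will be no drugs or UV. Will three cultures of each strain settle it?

Add rad18Δ (rhp18Δ), which lacks the ubiquitin ligase, and make it your main mutant. In undamaged fission yeast, K164R lowers DNA-bound Polε and slows bulk replication, while deleting Rad18 does neither. Your pair would therefore overstate the role of Rad18-dependent ubiquitylation however many cultures you grew. The substitution probably harms PCNA itself.

Labs differ in what they find here, so check your own background. Fractionate independent cultures of matched wild type, K164R, rad18Δ and rad18Δ K164R together. Track when each enters S phase, so that a late start isn't read as poor binding. K164R also blocks SUMO attachment, so add pli1Δ if you want to test that ligase.

Attribute to Rad18-dependent PCNA ubiquitylation only the drop that both single mutants share, and only if the double is no lower than K164R. If all three fall equally, and your blot could show a further fall, K164R is a fair substitute in this assay. If K164R and the double fall together below rad18Δ, base your conclusion on rad18Δ and report the extra loss as unexplained.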